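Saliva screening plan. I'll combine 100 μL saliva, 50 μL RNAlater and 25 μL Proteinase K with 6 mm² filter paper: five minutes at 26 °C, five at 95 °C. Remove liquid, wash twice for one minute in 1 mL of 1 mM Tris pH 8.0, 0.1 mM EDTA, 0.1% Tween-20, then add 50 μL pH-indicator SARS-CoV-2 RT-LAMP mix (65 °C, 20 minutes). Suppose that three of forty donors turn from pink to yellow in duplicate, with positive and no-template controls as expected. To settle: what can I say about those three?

Let's follow what reaches the final tube, remembering that the dye reports acidity. Protease and heat release the RNA, some sticks to the paper, and the rest leaves with the liquid. Those losses can cost us weak positives, but they cannot create a yellow result.

Acid could travel along with it, though. Saliva varies in pH, RNAlater is mildly acidic and very salty, and an acidic sample would fool both duplicates while leaving the no-template control pink. So how much gets through? Our 6 mm² of paper holds roughly 1 to 2 μL. Even if we leave 10 μL behind at each step, two 1 mL washes give a nominal ten-thousandfold dilution, and we dilute again into the reaction. Exchange from the paper won't be perfect, but a minute is reasonable for small ions leaving something so thin. What remains is essentially pH 8 wash buffer, contributing at most about 0.2 mM Tris, which should neither turn the mix yellow nor mask strong amplification. Donor acidity is therefore an unlikely explanation, and seeing pink before heating checks it for free.

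Next, the protons could come from amplifying the wrong thing. Nonspecific LAMP products tend to appear late and sporadically, so they fit poorly with paired positives at 20 minutes alongside 37 other donors and clean blanks. Stray amplicon should also scatter across tubes. Contamination of a specimen before we split it could reproduce in duplicate, but nothing here points to that, and a fresh specimen would resolve it.

We can say that those three are presumptive positives whose saliva very likely contains SARS-CoV-2 RNA. We should refer them for confirmatory RT-qPCR on fresh samples and advise the usual precautions meanwhile. The colour does not tell us their viral load or whether they are infectious.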